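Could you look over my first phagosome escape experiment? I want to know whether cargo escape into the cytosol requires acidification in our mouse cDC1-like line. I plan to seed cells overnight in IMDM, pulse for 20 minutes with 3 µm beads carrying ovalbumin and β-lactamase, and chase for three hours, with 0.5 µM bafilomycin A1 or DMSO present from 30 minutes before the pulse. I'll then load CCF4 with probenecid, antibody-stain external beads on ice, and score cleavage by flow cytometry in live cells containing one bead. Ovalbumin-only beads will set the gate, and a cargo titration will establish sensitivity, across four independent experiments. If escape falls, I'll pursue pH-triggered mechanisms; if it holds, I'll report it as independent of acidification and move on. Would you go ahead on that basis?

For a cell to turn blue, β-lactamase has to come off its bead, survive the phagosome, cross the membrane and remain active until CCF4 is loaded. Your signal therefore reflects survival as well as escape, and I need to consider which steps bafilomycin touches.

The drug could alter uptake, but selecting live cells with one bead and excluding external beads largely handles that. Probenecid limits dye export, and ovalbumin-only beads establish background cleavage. The drug may also preserve cargo, but extra enzyme cannot turn a cell blue if its exit is shut.

What remains is the assumption that bafilomycin, your only test of pH, leaves phagosomes neutral. That feels safe because it is a potent inhibitor, given early, in excess and throughout. Yet a small amount of experimental data points to something those facts cannot predict: dendritic cell phagosomes can still acidify slightly at 0.5 µM, and escape that ammonium chloride abolishes can carry on. Not every lab finds this, so test it in your cells. Otherwise, unchanged escape suggests only that strong acidification is unnecessary.

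I would add an ammonium chloride arm, starting at 10–20 mM and maintained through the chase, and track pH in every arm with calibrated pHrodo beads. Claim independence only if escape persists where phagosomes demonstrably stay neutral. If only the base blocks it, keep a mild pH requirement open, remembering that the base also disturbs trafficking.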